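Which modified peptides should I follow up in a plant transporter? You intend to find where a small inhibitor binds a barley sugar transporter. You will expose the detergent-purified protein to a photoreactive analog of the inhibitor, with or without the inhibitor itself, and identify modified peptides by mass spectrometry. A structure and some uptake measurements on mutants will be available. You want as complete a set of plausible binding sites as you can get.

The usual approach keeps only adducts that excess inhibitor suppresses, and this can discard a good lead. In detergent-solubilized HCN1 channels, a 100-fold or greater excess of propofol does not clearly reduce AziPm labeling of helix S6, although independent evidence puts a probable propofol site beside it. That is one site with one drug and probe pair, so treat it as a possibility to check for in barley.

Why does it happen? The cause is unsettled. The probe might bind more tightly than the drug, share the pocket with it, or stick nearby without reporting drug binding at all. You need not choose among these, because the steps are the same.

1. List all reproducible adducts, and call regions with poor coverage untested.
2. Titrate the probe. The AziPm series is 3, 10, 30 and 100 μM, which you should adapt to your compound. Compare how labeled fractions change with concentration rather than their absolute sizes. Poorly ionizing peptides may give no curve.
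3. Test competition against matched vehicle, starting from 10 μM probe and 1 mM inhibitor if solubility permits.
4. Give first place to protected sites that label at low concentration and plateau. Move one down if deleting its domain leaves inhibition intact.
5. Repeat unprotected sites in replicate at 3 μM probe, if still measurable, with 1 mM inhibitor or vehicle. Adding more inhibitor could reduce labeling nonspecifically. Monitor a known protected peptide, and repair the assay if it loses protection.
6. Promote a candidate whose labeling drops beyond replicate scatter. Report persistent adducts as unresolved, since persistence cannot separate the three explanations.

This ranking is practical, though not proven to outperform a strict filter. Keep the unresolved sites, and mutate them wherever the structure or uptake data independently support a nearby pocket, allowing one to two helical turns from the adduct.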